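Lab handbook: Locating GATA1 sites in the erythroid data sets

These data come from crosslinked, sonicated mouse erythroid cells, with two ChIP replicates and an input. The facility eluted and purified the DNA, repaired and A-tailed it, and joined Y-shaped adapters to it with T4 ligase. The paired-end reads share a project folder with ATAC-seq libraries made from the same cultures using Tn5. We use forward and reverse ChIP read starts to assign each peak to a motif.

Use the standard strand-shift analysis. It becomes unreliable when ChIP material is tagmented on the beads, because both strands' 5′ ends then appear on both sides of a site. Here the ChIP adapters were ligated to sonicated ends, and Tn5 touched only the separate ATAC-seq samples. Nothing needs remaking.

1. Align the ChIP reads, remove duplicates and record 5′ ends by strand. These mark the breakpoints flanking the crosslink, so apply no Tn5 offset.
2. Plot the ends around strong, isolated motifs in 200 bp and 2 kb windows, so that the whole profile is visible. Expect a broad forward lobe on the left and a reverse lobe on the right.
3. Measure the distance d between the lobes, because it varies with shearing.
4. Shift forward ends right and reverse ends left by d/2, then smooth and take summits. Both lobes now coincide over the site.
5. Assign motifs using a tolerance drawn from summit-to-motif distances and replicate agreement. Mark closer candidates as unresolved, since fragment size still limits precision.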